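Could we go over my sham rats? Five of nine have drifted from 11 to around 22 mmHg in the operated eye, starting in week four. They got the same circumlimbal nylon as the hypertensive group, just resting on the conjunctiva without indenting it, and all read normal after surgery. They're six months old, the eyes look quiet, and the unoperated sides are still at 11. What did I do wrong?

Your sham loops were most likely too snug. A suture that merely rests on the conjunctiva can raise pressure after three to five weeks without an initial spike, and this is used deliberately as a gradual glaucoma model. The loop seems to tighten over time, even in fully grown eyes, though why is unclear.

1. Confirm the readings awake at a fixed time, and inspect for newly embedded nylon.
2. Remove the loop from two or three affected rats. A fall within a week implicates compression. If pressure stays high, check for angle adhesions.
3. Analyse those five separately, and keep monitoring the other four.

Next time, tie the loop very loosely, with visible gaps above the conjunctiva. Even loose loops sometimes raise pressure, so allow spares and check weekly against a preset rule, such as at least 80% of readings below 20 mmHg. Alternatively, make identical passes but remove the suture immediately, or leave disconnected segments to control for the nylon. For this cohort, add untouched age-matched controls.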